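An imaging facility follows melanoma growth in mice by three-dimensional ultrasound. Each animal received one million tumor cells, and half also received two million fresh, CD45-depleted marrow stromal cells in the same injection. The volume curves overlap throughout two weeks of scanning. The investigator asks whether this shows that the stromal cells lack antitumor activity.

Question 1: Do the overlapping curves establish inactivity?

Answer: They apply only to this dose. Suppression can shrink as stroma increases, being clear at 0.1 stromal cells per tumor cell, weak at 1, and missing at 2.

Question 2: What should change first?

Answer: Reduce the stroma to 100,000 cells, the better starting dose, while keeping one million tumor cells.

Question 3: Is success then assured?

Answer: No, because laboratories report mixed outcomes. Check by scanning groups at ratios of 0, 0.1, 1, and 2 side by side.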